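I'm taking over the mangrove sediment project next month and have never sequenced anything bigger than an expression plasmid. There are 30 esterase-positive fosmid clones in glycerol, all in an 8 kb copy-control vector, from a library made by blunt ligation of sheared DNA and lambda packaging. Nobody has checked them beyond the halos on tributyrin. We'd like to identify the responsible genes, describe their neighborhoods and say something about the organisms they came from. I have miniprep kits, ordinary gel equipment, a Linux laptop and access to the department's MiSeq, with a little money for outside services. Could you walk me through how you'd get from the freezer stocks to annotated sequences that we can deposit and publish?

I'd sequence all 30 as separately barcoded MiSeq libraries. First streak them on 12.5 µg/mL chloramphenicol and confirm the halos from single colonies. Dilute overnight cultures 1:10 into 10 mL with copy-control inducer, shake for five hours at 37 °C, and miniprep gently. Check digests for duplicates and inserts of about 30 to 40 kb, and get Sanger reads from both vector ends.

Have the facility quantify the DNA and make tagmentation libraries. A 2 × 250 Nano run should exceed 100x per clone. Outsourced nanopore sequencing is best for clones that won't close, and may be cheaper for the whole set, so get both quotes.

Trim with fastp, remove read pairs matching the host, subsample to 100x and assemble with SPAdes. Remove the vector afterward, expecting one contig that matches both end reads. Two large, well-covered contigs could be one interrupted insert or, even at normal total length, two inserts separated by vector copies that assembly collapsed. Check whether two or all four contig ends adjoin vector, and resolve the structure with long reads and a digest before treating the contigs as one neighborhood or organism.

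Annotate with Bakta, find esterase candidates with InterPro, and compare neighborhoods with clinker. Prove each candidate by subcloning and retesting on tributyrin, using transposon mutagenesis if none stands out.

Infer taxonomy from the consensus of protein matches across each insert, often reliable only to phylum or family. Abrupt shifts in both GC content and taxonomy can indicate ligation chimeras.

Deposit reads in SRA and annotated inserts in GenBank under one BioProject. Collect the sampling dates, coordinates and permits before your predecessor leaves.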